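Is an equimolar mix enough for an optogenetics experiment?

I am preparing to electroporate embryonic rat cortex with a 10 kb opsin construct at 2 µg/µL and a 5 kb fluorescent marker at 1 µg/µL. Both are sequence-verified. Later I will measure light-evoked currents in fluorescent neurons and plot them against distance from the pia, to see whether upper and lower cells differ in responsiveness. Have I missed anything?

You also need equal mobility. Pad the marker to roughly 10 kb and choose preparations that look similarly supercoiled on an uncut gel.

Even at equal molarity, shorter DNA seems to move farther into the ventricular wall, reaching earlier-born cells that end up deeper. Longer DNA is biased toward later-born, superficial neurons, the reverse of a dilution argument. Your lower cells could therefore seem unresponsive simply because they never received opsin. This comes from limited mouse work, so check opsin expression against depth in your first rats.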